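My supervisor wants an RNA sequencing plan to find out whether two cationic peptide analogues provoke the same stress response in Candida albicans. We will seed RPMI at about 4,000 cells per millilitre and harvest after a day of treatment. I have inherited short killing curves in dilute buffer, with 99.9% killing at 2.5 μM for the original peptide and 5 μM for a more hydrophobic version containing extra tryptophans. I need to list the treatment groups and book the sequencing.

The comparison only makes sense if both groups contain growing, similarly inhibited cells, so the doses come first. A common tenfold allowance for salt could leave almost no RNA from the hydrophobic version. If it tolerates salt, our low density and long exposure may let it block growth at just 5 μM. The original might need tens of times its buffer value to do that.

Before booking, I will test each at twofold steps from 0.4 to 100 μM under the harvest conditions. XTT reduction will give me the concentration that lowers metabolism by 90%. My groups will be untreated cells and each peptide at a quarter to a half of its own value, adjusted for similar inhibition and enough biomass.

If I cannot fit that in, I will guess 1.25 to 2.5 μM for the hydrophobic version and about 20 to 38 μM for the original. These guesses are weakly supported, and the fractions are unvalidated for transcriptomics. I will extract RNA only after a companion dilution plate confirms substantial but reduced growth and largely intact membranes.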